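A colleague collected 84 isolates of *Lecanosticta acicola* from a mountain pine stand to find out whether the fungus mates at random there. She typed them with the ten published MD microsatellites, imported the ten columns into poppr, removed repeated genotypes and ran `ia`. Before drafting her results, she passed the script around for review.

Markers developed without a genome can land on the same DNA under different names. In the one assembly checked, MD11 lies inside MD1 and MD6 overlaps MD10, so her ten columns represent at most eight independent loci. Her test shuffles markers that are inherited together, which can make random mating look clonal even after clone correction.

She should keep the more reliably scored member of each pair plus the other six, redefine genotypes, clone-correct, and test r̄d with 999 permutations. Swapping in the omitted members should give the same conclusion.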